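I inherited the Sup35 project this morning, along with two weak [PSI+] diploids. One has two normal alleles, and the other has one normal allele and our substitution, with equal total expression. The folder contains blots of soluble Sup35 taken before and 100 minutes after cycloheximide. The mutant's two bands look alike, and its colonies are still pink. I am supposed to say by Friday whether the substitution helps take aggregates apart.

Before I call those bands negative, what should they have done? Aggregates keep consuming monomer after synthesis ends, and in a weak variant that ought to drain the soluble pool. Holding steady could mean extra release.

So my reference is the normal diploid. I'll calculate R = soluble after / soluble before for both strains and test whether the mutant's is higher. It doesn't have to exceed 1.

Protein that cannot join aggregates would also hold steady, so I need a fresh experiment. I'll sample five log-phase cultures per strain, divide each between cycloheximide with and without 3 mM guanidine hydrochloride, and resample at 100 minutes. Gel entry after 2% SDS at 53°C gives me soluble protein, and boiling gives total.

Inhibiting Hsp104 with guanidine must significantly lower the mutant's R and bring the decline back. The normal diploid will show guanidine's general effect. If both comparisons hold statistically, I'll report indirect evidence of enhanced resolubilization. Pink colonies don't contradict that, since release can occur without curing.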